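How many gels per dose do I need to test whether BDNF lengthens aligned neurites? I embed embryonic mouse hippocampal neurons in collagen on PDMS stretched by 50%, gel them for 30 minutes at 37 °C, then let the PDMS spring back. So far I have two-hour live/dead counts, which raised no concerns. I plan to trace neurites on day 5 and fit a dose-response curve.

Fix the casting before choosing a sample size. Releasing set collagen can kill most neurons within three days despite a reassuring early stain, so your curve could describe a few injured survivors. Keep your stretch, but release as fibrils first appear, after about five minutes at room temperature, and do the 37 °C incubation afterwards. This preserves survival and aligns the gel. The latest safe release is unknown, so confirm day 3 survival against unstretched controls. Then use the variation in day 5 neurite length across independent preparations to plan your replicates.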